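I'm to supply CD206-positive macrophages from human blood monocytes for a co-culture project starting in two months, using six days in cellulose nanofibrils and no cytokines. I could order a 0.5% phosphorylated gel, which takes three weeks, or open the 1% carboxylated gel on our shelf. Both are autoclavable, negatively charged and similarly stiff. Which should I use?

What makes these look equivalent is a list of shared physical properties. But a list like that omits what the surface is made of, and cells can distinguish materials that our instruments score alike. If I let convenience decide, I'd expect to hand over a population in which most cells lack the marker, and half the attainable yield would be lost.

The particular anion matters in this culture. Phosphate gives roughly 80% positive cells, against 40% for carboxylate and 25% for sulfate. There's no established explanation, and the evidence covers few donors, so I'll use the spare weeks to verify the delivery against M-CSF/IL-4 controls.

I'm ordering the phosphorylated gel. As it arrives at working strength, additions must be small: 950 µL of autoclaved gel will get 50 µL of 10× PBS, then 50 µL of concentrated cells.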